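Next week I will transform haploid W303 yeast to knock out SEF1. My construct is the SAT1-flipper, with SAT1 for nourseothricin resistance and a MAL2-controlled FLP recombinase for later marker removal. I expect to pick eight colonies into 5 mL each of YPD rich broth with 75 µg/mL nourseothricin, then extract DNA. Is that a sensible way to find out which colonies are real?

Put those eight colonies on plates instead. In exactly your system, W303 with the MAL2-driven flipper at SEF1, growth is poor in nourseothricin broth even though the cells grow on nourseothricin agar. A thin culture would give you little DNA and make a real knockout look false.

Restreak each colony on YPD agar with 10 or 75 µg/mL drug, including untransformed W303 to show that the dose stops it. Take cells from the streaks for PCR across both insertion junctions.

Should you later want selective liquid cultures, first inoculate a confirmed knockout and the parent at the same density into YPD with 0, 10 and 75 µg/mL drug. Streak matching plates too. Compare optical densities after a day and plates after two or three, and accept only a broth that supports good knockout growth while stopping the parent.

You ask, "Can I count on the plates working for my strain?"

Yes, this recipe works for your background, cassette and locus. Resistance alone doesn't show where the cassette landed, so streak all eight and keep those with the right junctions.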